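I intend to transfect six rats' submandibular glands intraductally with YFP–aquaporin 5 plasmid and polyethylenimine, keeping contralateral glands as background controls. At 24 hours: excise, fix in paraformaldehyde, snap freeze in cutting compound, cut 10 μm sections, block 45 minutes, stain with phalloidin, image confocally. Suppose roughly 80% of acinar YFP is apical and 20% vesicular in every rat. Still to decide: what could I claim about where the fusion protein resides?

The vesicular fifth deserves the closest look, since processing could in principle break apical membrane into puncta. However, paraformaldehyde crosslinks the protein before freezing and sectioning. Freezing without sucrose protection can leave holes and tears, but is unlikely to move a fifth of the signal into discrete cytoplasmic vesicles, and damage that severe should show in your phalloidin outlines. Overturning the apical majority would take far greater redistribution. An intracellular pool is also expected for a membrane protein being actively made and trafficked at 24 hours.

Autofluorescent granules could also resemble vesicles, but your contralateral glands, imaged at identical settings, show how much signal that contributes. Puncta clearly above that background can reasonably be attributed to YFP.

You could claim that, 24 hours after transfection, YFP–aquaporin 5 resides predominantly at the apical membrane domain of transfected acinar cells, with about 80% of the fluorescence there and about 20% in intracellular vesicular structures, consistently across six rats. Those proportions describe the expressed fusion protein at confocal resolution. Identifying the vesicles, or assigning the same split to native aquaporin 5, would need additional staining.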